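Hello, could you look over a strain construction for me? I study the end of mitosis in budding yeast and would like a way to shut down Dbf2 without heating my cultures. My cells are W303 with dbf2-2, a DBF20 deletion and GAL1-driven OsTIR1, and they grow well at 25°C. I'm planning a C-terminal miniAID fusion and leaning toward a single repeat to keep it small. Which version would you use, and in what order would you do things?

Use three repeats, but change the recipient first. Going small won't protect you: either tag leaves your only Dbf2-family kinase too weak for survival, even on glucose without auxin.

Start by introducing CDC14-TAB6-1 and checking it by sequencing. It acts dominantly, letting Cdc14 escape the nucleolus with less help from Dbf2. Then transform with 3×miniAID at 25°C. At 30°C, expect healthy uninduced growth and no sustained proliferation with galactose plus auxin. Give your controls that allele too, and watch for rebudding, as you may not get a clean mitotic arrest.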